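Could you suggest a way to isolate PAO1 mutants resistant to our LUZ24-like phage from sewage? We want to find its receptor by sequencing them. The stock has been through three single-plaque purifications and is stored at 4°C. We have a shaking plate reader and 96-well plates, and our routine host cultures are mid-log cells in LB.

A sewage isolate might be a mixture of phages, but three plaque purifications take care of that.

What I wouldn't inherit from your routine is the broth. Bacteria remodel their surfaces according to how they are fed, and a cell showing few binding sites can escape attack without any mutation. Mid-log PAO1 in LB has around a tenth of its minimal-medium level of Psl, which these phages bind. That is probably why sensitive cells can overrun an LB selection and bury the mutants you want.

Reports from different labs conflict, so begin by finding a medium your phage clears. Read optical density for 24 hours, from 10⁵ CFU/mL with and without phage at MOI 1, in LB and in MOPS containing 20 mM acetate, calcium and iron.

If acetate wins, grow cells in it to OD600 0.5 and seed 90 wells with 10⁴–10⁵ cells and 10⁸ PFU in 200 µL. Seal and shake at 37°C for 36–48 hours. Streak independent survivors three times and confirm resistance, still on acetate medium, before sequencing them with the parent.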